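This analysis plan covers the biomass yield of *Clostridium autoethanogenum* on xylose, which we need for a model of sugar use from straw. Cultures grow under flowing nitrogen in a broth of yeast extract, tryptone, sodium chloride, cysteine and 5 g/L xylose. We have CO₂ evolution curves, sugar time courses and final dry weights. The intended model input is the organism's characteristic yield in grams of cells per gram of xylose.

Dividing dry weight by sugar consumed may merely measure the broth's iron supply, because iron-starved cells can finish their sugar while barely growing. We will first look for a sustained rate plateau while xylose remains, without assuming acidity caused it. One preculture will then seed flasks with and without 20 µM iron(II). The related *C. ljungdahlii* loses roughly a third or more of its biomass without that supplement, but our species needs its own test. If iron helps, yield will come from cultures whose rate rises until xylose runs out. Otherwise, we will test other nutrients, pH and product inhibition.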